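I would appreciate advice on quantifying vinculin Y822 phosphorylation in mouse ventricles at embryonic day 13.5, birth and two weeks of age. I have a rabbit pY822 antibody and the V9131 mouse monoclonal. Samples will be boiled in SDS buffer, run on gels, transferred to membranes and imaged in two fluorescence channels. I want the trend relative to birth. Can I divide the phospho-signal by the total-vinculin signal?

Dividing phospho by total is the normal approach, and it misleads when applied pixel by pixel to fixed sections of developing heart. There, pY822 is largely in cytoplasmic puncta and V9131 marks adhesions, so the ratio is not a fraction phosphorylated. Your samples will be denatured and separated by size, and you want a relative trend. Normalizing to total vinculin is appropriate for that.

1. Collect independent samples at each age, pooling embryonic ventricles if necessary. Lyse them promptly with phosphatase and protease inhibitors, and measure the protein concentration.

2. Run a dilution series to find a load at which both antibodies respond linearly.

3. Load equal amounts of protein, placing all three ages on every gel so that differences in transfer are not confused with differences in age.

4. After transfer, block with BSA or another blocker suited to phospho-antibodies. Probe for pY822 and total vinculin, and detect them with cross-adsorbed secondaries in separate channels.

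5. Scan without saturation. Measure the full-length vinculin band, near 120 kDa, in both channels, and subtract local background in the same way for every lane.

6. Calculate R = pY822 band intensity / total-vinculin band intensity for each lane.

7. Divide each R by the mean R of the newborn samples on the same membrane. This sets birth to one and expresses the other ages as fold changes.

8. Average any technical repeats so that each animal or pool contributes a single value. Plot those values against age, and report them as pY822 normalized to total vinculin, just as you proposed.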